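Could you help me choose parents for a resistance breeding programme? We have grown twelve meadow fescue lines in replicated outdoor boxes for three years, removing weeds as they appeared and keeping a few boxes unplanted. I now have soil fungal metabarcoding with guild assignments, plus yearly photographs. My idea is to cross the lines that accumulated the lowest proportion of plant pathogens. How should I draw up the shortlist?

Your shortlist depends on whether those fungi attack fescue. Lines with different canopies may shelter different amounts of moss, even in weeded boxes, so you could end up selecting against a moss parasite. Unplanted boxes cannot exclude this, as their surface conditions differ. I would proceed like this.

1. Grade the photographs for mosses, liverworts and weeds.
2. Compare high and low lines. Divide each taxon's difference in mean read share by the difference in total pathogen share to find the main drivers.
3. Validate those drivers' names and research their hosts beyond the guild label.
4. Recalculate line effects without the leading taxon, then without all specialists on other plants, and compare the rankings. This is the decisive step.
5. Shortlist on plausible fescue pathogens, retaining them however dominant they are. If the line differences vanish with a moss specialist, these data cannot choose your parents.
6. Test moss and fescue tissues separately for the driver, and check whether it follows moss cover, since this explanation has little direct confirmation.

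Score actual disease on the shortlisted lines before crossing them.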